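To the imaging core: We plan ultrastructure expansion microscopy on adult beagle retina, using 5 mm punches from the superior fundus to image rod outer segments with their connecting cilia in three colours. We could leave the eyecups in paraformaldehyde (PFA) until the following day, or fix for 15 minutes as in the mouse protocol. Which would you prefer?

Your choice involves carrying a brief treatment over to a specimen with both tough and fragile parts. When stabilisation falls short, the fragile parts can give way during processing while the tough ones look fine.

Dog outer segments give way after 15 minutes of fixation, probably because their stacked membranes are insufficiently secured. You would get convincing cilia attached to torn, swollen remnants, losing half of your intended picture.

Please take the longer route. Remove the cornea, lens and vitreous, then fix the eyecup in 4% PFA for 3 hours and 2% PFA for 24 hours before punching. Outer segments survive better, and although you might expect extra crosslinking to restrain the gel, expansion stays about fourfold and ciliary proteins keep their positions. We will retain the full 90-minute denaturation at 95°C and check rhodopsin staining against an unexpanded section.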